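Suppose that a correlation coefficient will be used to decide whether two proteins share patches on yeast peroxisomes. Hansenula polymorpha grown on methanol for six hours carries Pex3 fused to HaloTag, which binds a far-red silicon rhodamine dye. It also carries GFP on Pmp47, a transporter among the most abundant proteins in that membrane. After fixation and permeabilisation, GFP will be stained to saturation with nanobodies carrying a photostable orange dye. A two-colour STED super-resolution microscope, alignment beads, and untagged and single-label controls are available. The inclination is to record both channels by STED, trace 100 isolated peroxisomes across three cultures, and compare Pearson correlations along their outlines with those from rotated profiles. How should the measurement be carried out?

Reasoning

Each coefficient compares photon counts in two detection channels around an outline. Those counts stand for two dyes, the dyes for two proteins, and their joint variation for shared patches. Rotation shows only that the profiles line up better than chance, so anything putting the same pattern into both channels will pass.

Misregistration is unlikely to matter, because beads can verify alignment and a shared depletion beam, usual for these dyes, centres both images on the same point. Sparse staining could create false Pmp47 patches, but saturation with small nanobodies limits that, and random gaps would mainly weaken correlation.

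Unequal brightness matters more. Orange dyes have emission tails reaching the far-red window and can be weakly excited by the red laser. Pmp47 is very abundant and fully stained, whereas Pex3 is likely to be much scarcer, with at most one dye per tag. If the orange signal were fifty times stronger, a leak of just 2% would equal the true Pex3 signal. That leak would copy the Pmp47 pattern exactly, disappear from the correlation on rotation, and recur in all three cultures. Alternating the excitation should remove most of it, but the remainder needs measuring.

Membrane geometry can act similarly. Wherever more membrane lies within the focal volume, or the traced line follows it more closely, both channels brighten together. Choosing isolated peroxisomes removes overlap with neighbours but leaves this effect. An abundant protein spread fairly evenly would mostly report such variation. How much of that variation should these particular outlines contain, though? An isolated peroxisome is close to a sphere, so an equatorial section passes through about the same depth of membrane all the way round. Averaging across a band slightly wider than the membrane also makes small tracing errors unimportant. Geometry should therefore contribute little in round, well-focused organelles.

The remaining question is whether each small STED spot holds enough label to give a meaningful intensity. A scarce protein could break up into chance detections and drag the coefficient towards zero. Pmp47, however, is among the most abundant proteins in this membrane and is stained to saturation with a photostable dye, while Pex3 carries a tag that labels efficiently. Nothing here calls for giving up resolution to gain signal.

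Record both channels by STED, trace the 100 isolated peroxisomes at their equators, and compare their correlations with rotated profiles in each culture as planned. Check registration with the beads, and use line-alternated excitation with leakage measured in the single-label cells. Confidence in this design is high.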